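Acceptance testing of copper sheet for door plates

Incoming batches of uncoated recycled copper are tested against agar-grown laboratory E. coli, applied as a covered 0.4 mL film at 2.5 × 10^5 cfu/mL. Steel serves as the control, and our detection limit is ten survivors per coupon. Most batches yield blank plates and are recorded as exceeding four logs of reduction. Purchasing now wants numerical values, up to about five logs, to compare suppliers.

Blank plates arise when the surviving fraction of a small inoculum falls below detection. On wet copper metal, that fraction appears roughly constant between 10^5 and 10^9 cfu/mL, so adding cells extends the range. Estimates based on cells binding the released copper can wrongly rule this out.

1. Harvest from agar into 1/500 nutrient broth as before. Liquid-grown cells survive better and would make a good batch look poor.
2. Keep the contact time identical across batches, because it strongly affects R = log10(steel count / copper count).
3. Set density = desired survivors × 10^R / volume. To leave 2,000 survivors at R = 5, apply 5 × 10^8 cfu/mL.
4. Validate on this material, because support is slim and laboratories report mixed results. Run three densities together from at least three independent cultures, and regress R on log10 density. The slope's confidence interval should exclude any shift that would affect purchasing. Blank plates remain lower bounds.
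5. Test suppliers together, since R can move by about a log between runs, and report the raised inoculum as a modification of ISO 22196.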